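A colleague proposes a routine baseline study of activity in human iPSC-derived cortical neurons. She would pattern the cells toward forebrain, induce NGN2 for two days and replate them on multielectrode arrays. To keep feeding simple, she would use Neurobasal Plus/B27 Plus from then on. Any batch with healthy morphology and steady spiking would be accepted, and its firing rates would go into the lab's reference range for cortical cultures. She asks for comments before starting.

The patterning should stay, but the feeding plan would work against it. NGN2 neurons that enter Plus at replating acquire a more posterior profile despite having been directed toward forebrain. Expression of genes such as HOXA1 increases markedly, while the cortical transcript TBR1 declines. Her acceptance criteria would miss this, because the affected neurons still spike. The lab could end up with a cortical reference range built on cells of a different regional character.

The correction is one extra medium for one week. That interval largely protects forebrain identity, and the cultures go on to be active. Changing only the supplement is not a safe shortcut, since retinoids in B27 Plus are just one possible explanation and the base medium has not been ruled out.

She should rewrite the protocol so that patterned cells are replated and fed in standard Neurobasal with retinoid-free B27, with the first Neurobasal Plus/B27 Plus feed seven days after replating. With that amendment, the baseline study should go ahead.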